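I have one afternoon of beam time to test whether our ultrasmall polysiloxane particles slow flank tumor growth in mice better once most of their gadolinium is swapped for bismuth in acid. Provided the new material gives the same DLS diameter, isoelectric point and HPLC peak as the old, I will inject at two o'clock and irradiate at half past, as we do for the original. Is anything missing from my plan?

Your half-hour gap belongs to the original particle. In mice, a bismuth-exchanged polysiloxane can pass all three comparisons yet circulate longer and remain in tumor for a day, while the original leaves within hours. Metal still in blood amplifies dose wherever the beam passes.

First inject both formulations intravenously at equal mass doses. Measure blood, tumor and organ metals by ICP-MS at 1, 4 and 24 hours and 7 days, using three mice per formulation per time, plus uninjected controls. Then time the injection so that your beam slot falls when blood has cleared and tumor remains loaded, penciling in the previous afternoon.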